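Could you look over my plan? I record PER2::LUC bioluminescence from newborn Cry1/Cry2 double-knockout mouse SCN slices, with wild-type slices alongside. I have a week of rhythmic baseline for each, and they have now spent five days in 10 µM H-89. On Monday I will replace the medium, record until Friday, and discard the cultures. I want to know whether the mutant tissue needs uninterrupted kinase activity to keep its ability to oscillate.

Stopping on Friday could make you call a temporary silence permanent. After days in H-89, Bmal1-null SCN usually stays arrhythmic through one medium change and restarts only after a second, although the drug is reversible and wild type recovers immediately. The evidence is limited, and whether Cry mutants behave similarly is unknown, so test it in your own slices.

On Monday, move each insert to a new dish holding 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Seal it and record at 36 °C for three to seven days. Then, instead of discarding the cultures, repeat the transfer and record for at least another week. These durations are suggestions, since the best spacing is unknown.

Change wild-type and vehicle dishes on the same days. Move a few treated mutants into fresh H-89 both times to see whether handling alone restarts them. After subtracting drift, look for repeated peaks spaced like each slice's baseline. Report the fraction recovering after each change before drawing any conclusion about lasting loss.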